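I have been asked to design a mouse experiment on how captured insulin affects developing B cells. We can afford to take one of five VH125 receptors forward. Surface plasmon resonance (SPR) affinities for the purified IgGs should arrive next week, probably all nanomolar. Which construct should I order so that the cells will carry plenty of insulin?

Above all, I should compare the close contenders as receptors on B cells, gated for equal surface expression. An IgG trailing twofold by SPR can keep insulin about ten times longer there, so I might otherwise reject the construct I need. SPR will only eliminate clones more than severalfold behind. For the rest, I'll measure occupancy by titration and retention by chasing labeled insulin with excess unlabeled insulin. That is my best bet, though it isn't proven to predict capture better. I'll order the winner once its lead holds at 37 °C with subnanomolar mouse insulin.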